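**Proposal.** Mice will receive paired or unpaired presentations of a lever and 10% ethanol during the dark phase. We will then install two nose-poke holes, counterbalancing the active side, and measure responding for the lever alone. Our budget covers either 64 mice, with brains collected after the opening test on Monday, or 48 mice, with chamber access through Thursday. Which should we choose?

**Review.** Side bias is the obvious concern, but counterbalancing covers it. I am more interested in the first option's reliance on one measurement of a response still being acquired. Early choices can say little about what an animal will work for, and a larger sample cannot reveal a preference that hasn't emerged. Monday's mice might use both holes equally, and an effective cue would be written off.

In one laboratory's rats, ethanol cues can fail on the first test and reinforce poking only in some later sessions, sometimes only in sign-trackers, which engage the lever during training. Other laboratories commonly succeed in one session with food cues, so for mice this is a suspicion to check.

Take the second option and run four daily unrewarded tests. Don't substitute brief habituation, which does not ensure an immediate effect and targets an unproven cause, exploration. Classify sign-trackers first, then analyze group, hole and session together, with corrected, prespecified comparisons that include sign-trackers against the remaining paired mice.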